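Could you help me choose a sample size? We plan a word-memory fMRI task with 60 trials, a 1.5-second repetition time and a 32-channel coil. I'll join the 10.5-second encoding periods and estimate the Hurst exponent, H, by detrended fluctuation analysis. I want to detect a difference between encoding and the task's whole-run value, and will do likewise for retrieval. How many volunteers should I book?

Most people would worry that encoding is too brief to analyse, but your 60 trials supply 420 points, enough for a fit at small scales.

I'm more concerned that one side of your comparison is reassembled and the other is intact. A statistic that describes how a signal unfolds in time can respond to the editing itself. That shift would recur in every volunteer, so a larger sample would only make it more convincing.

Here, joining short, phase-locked BOLD segments generally raises H, from roughly 0.7 for an intact task run to 0.9–1.0, close to similarly segmented rest. Altered trial rhythm and a shorter fitting range may be responsible, though neither is established. You would probably get a large, significant difference and wrongly credit it to memory.

Spliced exponents can still separate phases, so power the study for encoding against retrieval, processed identically. Cut 10.5 seconds from each phase's stimulus onset and join the pieces in order. Add a resting scan, cut it into pieces of that length, and shuffle them into a 420-point reference. Fit all three over one range of small scales where every log-log plot is straight. Make the comparisons region by region, since phases can differ by only a few hundredths in the global average while differing substantially locally. Pilot that analysis, and calculate your sample size from the variability of the paired differences in your chosen regions.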